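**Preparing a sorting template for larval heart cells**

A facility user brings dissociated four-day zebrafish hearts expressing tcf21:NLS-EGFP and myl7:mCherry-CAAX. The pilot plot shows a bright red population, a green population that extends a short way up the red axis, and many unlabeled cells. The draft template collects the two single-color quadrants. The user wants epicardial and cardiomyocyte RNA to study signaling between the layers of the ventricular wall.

Establish what the green events with low red signal are before sending them to waste. They resemble contamination, but at this age some ventricular epicardial cells show weak mCherry. A green-only quadrant removes them and probably overweights outflow tract epicardium, which is the wrong tissue for this question.

1. Run nonfluorescent and single-color hearts to place the boundaries. View the red distribution of all live, EGFP-positive singlets.
2. Locate the cells in tissue, as this decides the gate. Take confocal images of intact, age-matched hearts at settings that reveal dim mCherry. Work through single optical planes to separate epicardial signal from neighboring muscle. Score green-only and double-positive cells on the ventricle and outflow tract.
3. If the double-positive cells are epicardial, keep them, either in the main epicardial gate or as a separate fraction. Sort cardiomyocytes as mCherry-positive and EGFP-negative.
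4. Calculate what the draft would cost. For V ventricular cells, O outflow tract cells and an excluded ventricular fraction f, the outflow tract share goes from O/(O+V) to O/[O+(1−f)V], assuming equal recovery. If, hypothetically, V were 75, O were 25 and f were one third, the share would climb from a quarter to a third.
5. Compare the sorter's double-positive fraction with the microscope's. A large excess at the sorter suggests doublets.
6. Verify enrichment of postnb, wt1a and aldh1a2 and depletion of sarcomeric transcripts against the cardiomyocytes. This tests cell identity but cannot reveal regional balance.
7. For purely ventricular material, cut away the outflow tract before dissociation, because the wider gate still admits its cells.
8. If genotypes will be compared, log each sample's double-positive fraction and match ventricular coverage where feasible, checking that matched mutants retain their phenotype.

Support for this behavior is limited to one reporter pair at one stage. Image other lines and ages directly, and retain the strict quadrant wherever epicardium lacks red signal.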